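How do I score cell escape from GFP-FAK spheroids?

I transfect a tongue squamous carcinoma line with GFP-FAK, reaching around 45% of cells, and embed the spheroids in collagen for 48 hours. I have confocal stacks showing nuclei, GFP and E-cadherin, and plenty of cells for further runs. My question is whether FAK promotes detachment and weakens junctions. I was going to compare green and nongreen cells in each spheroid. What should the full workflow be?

Change the reference group before you score anything. With GFP-FAK, detachment and weakened E-cadherin can show up mainly in GFP-negative cells, while green cells inside nests keep their junctions. Your comparison could then say that FAK prevents escape when the transfection actually promotes it. Dividing by the green-to-nongreen ratio of a control will not rescue it.

1. Alongside each FAK transfection, make GFP-only spheroids in separate wells. Match their size and percentage of green cells. They supply the baseline for everything below.
2. Mark every cell as GFP-positive or GFP-negative, and as interior, edge or detached.
3. Work out D = detached/counted for the entire population and for each GFP class.
4. Calculate D(all, FAK) − D(all, GFP-only) for the overall effect. Calculate D(negative, FAK) − D(negative, GFP-only) for the neighbor effect. Calculate D(positive, FAK) − D(positive, GFP-only) for expressing cells, including whatever their neighbors do to them. Subtract because control detachment may be zero.
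5. Apply those three comparisons to junctional E-cadherin, keeping microscope settings constant. Compare edge with edge and interior with interior, as FAK cells may lose staining only at the margin. Never normalize to nearby nongreen cells.
6. Stain for vimentin and N-cadherin as well. Cells partway through a mesenchymal transition may still have E-cadherin.
7. Measure outline circularity, 4π × area/perimeter², which drops as strands grow out. Invasion area and total E-cadherin on a blot can barely move despite real escape.
8. Obtain one set of differences per independent transfection, and use their spread in a pilot to decide how many runs you need. Report the overall effect before saying which cells account for it.

The evidence that FAK acts on neighbors is mostly qualitative, and the mechanism is unknown. Nongreen escapers could have lost the construct or express it weakly. To check, mix separately labeled, never-transfected cells with each kind of transfectant and score the labeled cells. Until then, write "consistent with an effect on neighbors."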